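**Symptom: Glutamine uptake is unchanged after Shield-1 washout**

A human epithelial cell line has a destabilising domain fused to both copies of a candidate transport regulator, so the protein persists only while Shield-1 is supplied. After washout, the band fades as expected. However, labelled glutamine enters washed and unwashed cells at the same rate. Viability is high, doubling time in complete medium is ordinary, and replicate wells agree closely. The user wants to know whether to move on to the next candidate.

**Action:** Put the unedited parental cells on the next assay plate, with and without Shield-1, and compare initial uptake per cell across all four groups at matched confluence. The ligand may stabilise only part of the protein, or the fusion may work badly. Both of your original groups could therefore be deficient, while complete medium keeps them growing.

**Calculation:** Divide edited by parental uptake, both with ligand, to get B. Divide washed by unwashed edited cells to get W. As long as the ligand does not alter parental uptake, their product is the proportion of normal activity left. Give confidence intervals for all three.

**If B is well below one:** Keep the candidate. Record that the line starts out defective and washout adds nothing measurable. Test other clones, titrate the ligand and blot against the parent with an antibody to the native protein. Failure to recover uptake with extra ligand does not identify the cause.

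**If B and W are both near one:** The original comparison stands, but leftover protein or a paralogue may be doing the work. Check with a knockout and paralogue transcript measurements.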